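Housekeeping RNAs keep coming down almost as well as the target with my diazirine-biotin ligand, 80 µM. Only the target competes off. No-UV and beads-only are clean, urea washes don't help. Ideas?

This is most likely nonspecific photocrosslinking from the preinstalled tag or linker, worsened by too much probe. UV makes weak RNA contacts covalent, so washing cannot remove them. Competition suggests your target binding is real, but doesn't show selective capture.

- Run a ligand-free diazirine-biotin control at 80 µM. Desthiobiotin probes can behave this way, but biotin is less certain. If it gives the same background, use a minimal diazirine-alkyne and click biotin on after crosslinking, accepting some RNA loss.
- Alongside, titrate from 1 to 40 µM, with and without excess free ligand, and keep the concentration giving the best target-to-housekeeping ratio by qPCR. Then try shorter irradiation.
- If that control is clean, the ligand itself is probably sticky. Try 150 mM salt and 0.1 mg/mL tRNA during binding, particularly if it is cationic.

Some background will remain, so call hits by enrichment over the ligand-free control plus loss on competition, rather than enrichment over input.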